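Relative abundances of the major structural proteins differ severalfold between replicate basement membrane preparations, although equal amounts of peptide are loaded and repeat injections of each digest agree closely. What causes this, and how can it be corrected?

The likeliest cause is variable solubilization and digestion of the cross-linked matrix. Agreement between repeat injections clears the LC-MS, but equal loading cannot ensure that the peptides represent the whole preparation. In order of likelihood, the causes and corrections are as follows.

1. Digestion is incomplete. Collagen IV is held together by disulfide and sulfilimine bonds, so a variable share is discarded in the pellet while laminins and nidogens are released more readily. Disperse the material thoroughly, reduce it in 8 M urea with 10 mM DTT for two hours at 37 °C, and alkylate with 25 mM iodoacetamide. Dilute to 2 M urea, digest with Lys-C for two hours, then add trypsin at 1:50 overnight and again for two hours. Shake throughout, and do not centrifuge until the end.

2. Enrichment removes different amounts of protein. Harsh detergent, salt or EDTA washes can strip laminins and nidogens. Fix the wash times and the ratio of buffer to tissue, include protease inhibitors, and process replicates together.

3. Purity varies. Interstitial collagen and cellular proteins take up a changing share of the load. Standardize the dissection, and normalize to basement membrane proteins rather than total signal.

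4. Quantification rests on too few peptides. Allow hydroxyproline and hydroxylysine in the search, and use the same peptides across all samples.

The existing data offer the quickest test. If basement membrane proteins rise and fall together, opposite to collagen I or cellular proteins, purity is responsible. If collagen IV moves against laminins and nidogens, suspect digestion or washing. To separate those, digest one homogenized preparation in triplicate and analyze the leftover pellets and saved washes. Disagreement among the triplicates implicates digestion, whereas laminin in the washes implicates enrichment.

If a substantial pellet persists, try bacterial collagenase at 250 U/mL for 24 hours at 37 °C before reduction and trypsin, keeping the whole digest. Collagen IV can remain prominent in an ordinary tryptic search, probably because its NC1 domains survive. Confirm this in your tissue, with α1:α2 near 2:1 as a rough check. Alternatively, cleave the pellet with hydroxylamine, digest it with trypsin and include that fraction for every sample, allowing for the extra cleavage in the search. Hydroxyproline assays of digest and pellet will show how much collagen was recovered.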